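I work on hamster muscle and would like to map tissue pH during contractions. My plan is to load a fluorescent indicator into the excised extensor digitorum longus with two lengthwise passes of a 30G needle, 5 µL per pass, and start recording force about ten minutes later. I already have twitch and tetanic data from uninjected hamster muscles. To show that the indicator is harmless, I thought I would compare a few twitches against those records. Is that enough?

No, because twitches can look normal in a muscle that has lost much of its maximal force. In isolated rat EDL, two passes like yours cost roughly 30%, and the needle alone accounts for it. A lengthwise track may cut across many oblique fibers, although that explanation is untested. The evidence is narrow and the size may differ in hamsters, so measure it yourself.

Prepare untreated, needle-only, vehicle and indicator groups with equal handling times. Keep the number, length and direction of passes constant, and record specific force at 100–200 Hz, confirming that you reach the plateau.

Divide needle-only force by untreated force to see what puncture leaves. Compare vehicle with needle-only to test the fluid, and indicator with vehicle to test the dye. Comparing dye-loaded muscles with your old records would blame the dye for any needle damage.

If puncture costs too much, try one pass or shorter tracks first. Revisit the solution and volume if vehicle falls well below needle-only. Take every baseline after loading, and report absolute force too.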